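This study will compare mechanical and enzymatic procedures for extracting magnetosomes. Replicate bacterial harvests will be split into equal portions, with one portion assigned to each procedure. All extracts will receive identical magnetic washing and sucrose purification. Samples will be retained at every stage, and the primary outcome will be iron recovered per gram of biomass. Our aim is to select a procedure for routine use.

Procedures will be ranked only after accounting for unlysed cells. These can survive both purification steps, and magnetite may represent just 25–45% of their iron. A procedure achieving 90% lysis could thus read roughly 25–45% high and wrongly rank first.

For every batch, we will obtain the unlysed fraction, u, from counts with a permeant DNA stain before and after disruption. Final products will be surveyed across many low-magnification electron microscopy fields. Any containing cells will be disrupted and purified again before assay, and reported as reprocessed.

The possible inflation factor will be calculated as 1 + k × u / [f × (1 − u)]. Recovery of cells relative to free magnetosomes, k, will span 0–1, and magnetite's share of cellular iron, f, will span 0.25–0.45. Differences within the resulting range will not be attributed to yield.

Because direct evidence for these bounds is limited, they will serve only as a sensitivity analysis. We will also compare a redisrupted, rewashed aliquot with one that is only rewashed, treating additional loss of both iron and cells as support for carryover.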